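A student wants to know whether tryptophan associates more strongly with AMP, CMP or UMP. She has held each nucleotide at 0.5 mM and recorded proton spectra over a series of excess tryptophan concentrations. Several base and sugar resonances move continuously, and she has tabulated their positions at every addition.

Rank by one shared Kd per nucleotide, after diagnosing each proton separately. Fast exchange averages free and bound shifts, so at tryptophan concentration L, δ = δ₀ + Δδmax·L/(Kd + L). Only δ₀ and Δδmax belong to individual protons. Small or nearly linear shifts barely constrain Kd, so trusting one can reverse the order, whereas joint fitting favors larger shifts. Show the per-proton spread, and report large, saturating shifts separately if they conflict. Trust only orders that survive dropping each proton. Confirm important ones independently, because pooling remains unvalidated for amino acid–nucleotide binding.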